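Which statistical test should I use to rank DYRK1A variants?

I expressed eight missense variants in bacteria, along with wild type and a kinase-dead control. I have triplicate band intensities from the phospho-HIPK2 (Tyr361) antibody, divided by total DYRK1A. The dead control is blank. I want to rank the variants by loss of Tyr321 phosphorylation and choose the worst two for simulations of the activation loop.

Best answer: No test can turn those ratios into a Tyr321 ranking. Despite its published use, that antibody also binds bacterial DYRK1A-Y321F, so your variants could differ at other tyrosines. The blank control only shows dependence on kinase activity.

Report the ratios as antibody-detected tyrosine autophosphorylation. Before choosing variants, quantify the Tyr321 phosphopeptide by tandem mass spectrometry, or find an antibody that detects wild type but misses Y321F while that mutant still carries other phosphotyrosine. Avoid subtracting Y321F as a correction: its activity may differ, and the off-site share in wild type is unknown.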